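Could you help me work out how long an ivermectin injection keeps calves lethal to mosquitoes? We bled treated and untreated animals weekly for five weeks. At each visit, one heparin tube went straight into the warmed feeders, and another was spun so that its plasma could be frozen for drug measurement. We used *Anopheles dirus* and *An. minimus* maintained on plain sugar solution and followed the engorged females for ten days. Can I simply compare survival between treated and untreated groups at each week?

Yes, that comparison answers your question. I would hesitate if the frozen plasma had been the meal. Relative to whole blood at the same ivermectin concentration, plasma understates killing in *An. dirus* and overstates it in *An. minimus*, even while controls look normal. Your feeders were filled directly from the collection tube, however, so your counts already describe fresh whole blood. The plain sugar diet also rules out the reduced sensitivity that extended vitamin feeding can cause in *An. dirus*.

Draw Kaplan–Meier curves for each species, week and treatment, starting the clock at the feed and censoring survivors at day ten. Then calculate ten-day mortality for each calf and estimate the weekly difference between treated and untreated animals, with a confidence interval. Treat the calf as the replicate, since mosquitoes sharing a donor are not independent.

For each species, report the last week with clear excess mortality, noting that weekly visits locate the end of the effect only roughly. You can use the counts as they stand, without correcting for the meal or repeating any feeds.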